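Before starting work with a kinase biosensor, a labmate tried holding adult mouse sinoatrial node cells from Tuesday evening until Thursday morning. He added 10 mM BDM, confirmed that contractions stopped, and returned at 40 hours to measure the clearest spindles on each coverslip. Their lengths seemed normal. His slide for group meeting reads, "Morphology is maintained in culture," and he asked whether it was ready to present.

Most people would likewise reach for BDM and measure the clearest cells. However, stopping contraction does not guarantee preserved shape. Across a BDM dish, expect length and spindle share to drop much as they do without an uncoupler. A handful of cells escape, and his selection favors exactly those.

He should hold the slide and repeat the culture with 20 µM (S)-nitro-blebbistatin, which sustains both measures. Standard blebbistatin near 6.5 µM sustains length, though some spindles are lost and its autofluorescence hampers FRET.

Not every lab sees the same pattern, so he should test it by sharing each of about three isolations among the nitro compound, BDM and medium alone. At plating and at 40 hours, he should image broad, randomly placed fields and count everything. The revised slide should show elongated cells as a percentage of all cells, including round ones, alongside midline length with a note on which cells were traced. Counts per field will expose detachment, and the pilot's decline and scatter will tell him how many isolations a firm claim requires.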